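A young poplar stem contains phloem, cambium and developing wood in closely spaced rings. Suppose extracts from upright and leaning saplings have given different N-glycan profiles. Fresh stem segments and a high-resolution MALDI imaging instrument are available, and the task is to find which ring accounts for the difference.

A glycan peak arises when a glycoprotein stays in place through washing, an enzyme reaches and releases its glycan, and that glycan ionizes. Approximately, then:

Signal ∝ abundance × fraction retained × fraction accessible × fraction released × detection efficiency.

Any factor near zero erases the signal, however abundant the glycan. Simply cutting frozen stems risks both retention and access, so formalin fixation with paraffin embedding is the default.

**Retention calls for crosslinking.** Immerse segments in 10% formalin for 24 hours, followed by cold running water for 30 minutes. Use 70% and then 80% ethanol for an hour apiece. Continue through paired baths, lasting 60 and 90 minutes, of 95% ethanol, absolute ethanol, xylene and 60°C paraffin. Embed, and lay 7 µm sections of upright and leaning stems on the same indium tin oxide slide.

**Access calls for uncovering the proteins.** Warm the slide to 60°C for one hour, give it two three-minute xylene baths, and return it to water through graded ethanol. Steam it for 30 minutes in citraconic buffer near pH 3.

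**Release calls for acid.** PNGase H+ handles core α1,3-fucosylated glycans but performs best near pH 2.6. It follows that the slide should be desiccated immediately, with no water exchange. Deliver about 100 U/mL enzyme over 15 spray passes at 25 µL/min, then hold at 37°C in humid air for two hours.

**Detection calls for matrix.** Spray CHCA (7 mg/mL in 50% acetonitrile, 0.1% trifluoroacetic acid) and record positive ions, using 15 µm pixels for narrow rings.

This account of frozen-tissue failure is untested, the observations behind it are few, and laboratories' findings vary. Check it on one poplar section by assigning sodium adducts within 3 ppm and rejecting sialylated, hexose-only and off-tissue matches. Xylosylated and core-fucosylated glycans should appear in tissue but not in cracks. Near-zero counts point first to fixation, retrieval or acidity.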